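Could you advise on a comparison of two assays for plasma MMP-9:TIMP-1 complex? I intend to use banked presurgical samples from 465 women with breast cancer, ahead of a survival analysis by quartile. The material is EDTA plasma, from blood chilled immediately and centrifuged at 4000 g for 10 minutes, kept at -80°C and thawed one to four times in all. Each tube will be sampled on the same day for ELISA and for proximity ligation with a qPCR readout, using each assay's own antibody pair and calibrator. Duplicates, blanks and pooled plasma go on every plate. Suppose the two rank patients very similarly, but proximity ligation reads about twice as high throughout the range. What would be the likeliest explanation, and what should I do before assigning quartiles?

The telling detail is that each assay has its own calibrator. A constant ratio across the range, with patient order preserved, is what you get when two standards disagree about how much complex a stated concentration contains. They may differ in the fraction actually complexed, in how their mass was assigned, or in how well each antibody pair recognises them compared with native complex. Calibration is much the likeliest explanation.

The one to four thaws deserve a thought, since they could cause some loss of complex. However, both assays sample the same tube on the same day, so any loss is shared. If thawing damaged an epitope used only by the ELISA, the gap should widen with thaw count instead of staying near twofold. To disturb the quartiles seriously, losses would have to rival the spread between women. This is a tightly bound complex in promptly chilled plasma held at -80°C, and a few thaws are unlikely to do more than nudge some borderline samples.

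Before assigning quartiles, plot the log ratio of the two results against their mean log concentration to confirm that the offset is flat, and use the pooled plasma to check for plate drift. Then run both calibrators in both assays. If the standards explain the gap, each assay should find them roughly twofold apart at the same nominal concentration. That won't establish which is correct in absolute terms, but you don't need that for this analysis.

Assign quartiles separately within each assay, choosing the primary assay before looking at outcomes. Multiplying every value by two moves nobody between quartiles, so no correction is needed. Cross-tabulate the assignments, expecting most disagreements to be between neighbouring quartiles near a boundary, and report the cut points as specific to each assay. The two survival analyses should then give very similar results.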